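A blank culture plate invites the conclusion that a kidney stone was sterile. Yet brief hand grinding can miss sparse microbes, probably because they stay locked in coarse fragments. Beating the stone to a slurry with beads can recover them.

Sputum RNA can likewise carry bacterial DNA after passing through a DNA-removal column, probably because tough bacteria remain unbroken and shield it. Breaking them with beads first lets the column work. Each procedure acts only on what is exposed to it.

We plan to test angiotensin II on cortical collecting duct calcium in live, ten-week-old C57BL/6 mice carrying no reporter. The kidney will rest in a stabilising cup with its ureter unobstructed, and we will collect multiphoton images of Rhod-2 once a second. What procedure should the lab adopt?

The cells of interest are embedded in other material, and enclosed targets tend to escape treatment. Duct cells stand where the microbes did, with kidney tissue as their enclosure. Dye placed under the capsule reaches proximal tubules, yet ducts stay nearly dark, even with the export blocker sulfinpyrazone. Access is probably the limit, and the flat traces would suggest hormone insensitivity. Since we cannot smash this enclosure, we carry the dye inside.

1. Fill a sharp micropuncture pipette with Rhod-2 AM, initially about 10 µM.
2. Infuse slowly into distal tubules or neighbouring interstitium at several sites. A capsular blister means that the tip is too shallow.
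3. After 30 minutes, verify labelled duct cytoplasm and continuing flow.
4. Record a baseline as long as the hormone exposure, because spontaneous peaks can reach about threefold.
5. Compare changes in mean signal and peak frequency against vehicle.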